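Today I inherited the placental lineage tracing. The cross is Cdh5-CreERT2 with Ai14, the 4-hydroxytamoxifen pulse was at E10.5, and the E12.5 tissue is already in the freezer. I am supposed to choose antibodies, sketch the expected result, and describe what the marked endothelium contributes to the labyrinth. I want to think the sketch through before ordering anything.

My first instinct is to color only fetal vessels and their blood progeny red. But the reporter records Cre activity wherever it occurs, and here that includes trophoblast. Bringing Cre through the father would not help, since trophoblast belongs to the conceptus.

So my drawing needs two red compartments. Beside maternal blood go the sinusoidal giant cells and the first syncytial layer, SynT-I. On the fetal side go most endothelial cells and roughly 70% of hematopoietic progenitors. The second syncytial layer, SynT-II, stays blank between them. Calling everything red endothelial would turn maternal channels into fetal vessels.

That settles the order. I need MCT1 for SynT-I and MCT4 for SynT-II, imaged with tdTomato by confocal, since MCT4 by itself would falsely reassure me. Neighboring sections get Endomucin. Progenitors must show c-Kit and nuclear RUNX inside a fetal vessel.

For each marker-defined population, I will divide the red portion by the whole, using length or area for syncytia. The evidence behind my sketch is sparse, so it stays provisional until these stains confirm it.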